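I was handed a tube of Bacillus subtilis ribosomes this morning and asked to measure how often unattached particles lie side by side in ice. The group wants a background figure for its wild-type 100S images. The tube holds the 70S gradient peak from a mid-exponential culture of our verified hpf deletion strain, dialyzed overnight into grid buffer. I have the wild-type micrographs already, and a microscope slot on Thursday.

Can I call the pairs in this sample background? With wild-type B. subtilis I could not. Its long hibernation promoting factor is a dimer, and ribosomes carrying it probably capture partners after fractionation, so a 70S fraction can contain real 100S particles. But this strain lacks hpf, so the linking protein is absent and the tube is a valid dimer-free control. I will freeze it at the same ribosome concentration as the wild-type sample, score neighbors by the same rule at similar particle density, and report that rate as background.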